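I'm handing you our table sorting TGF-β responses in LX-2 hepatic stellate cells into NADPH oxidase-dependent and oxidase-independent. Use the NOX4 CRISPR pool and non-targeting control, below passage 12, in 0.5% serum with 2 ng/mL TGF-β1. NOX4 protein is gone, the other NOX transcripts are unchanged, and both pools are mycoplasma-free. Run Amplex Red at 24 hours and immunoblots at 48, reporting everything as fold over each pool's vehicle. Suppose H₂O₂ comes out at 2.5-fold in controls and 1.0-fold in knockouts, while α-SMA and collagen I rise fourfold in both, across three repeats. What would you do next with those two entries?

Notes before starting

Fourfold in both pools, three times over, looks ready to file, but I should check what the column heading commits me to. Surviving unedited cells are an unlikely explanation. NOX4 protein is gone and so is the peroxide rise, and a small minority could hardly supply the whole fibrotic response. Normalisation could hide a lower baseline in the knockouts, since NOX4 is constitutively active, but the existing blots will show that, and inducibility would still be intact.

The harder question is whether removing NOX4 removes oxidase activity. Unchanged transcripts tell me that the other isoforms were not upregulated, and equally that whatever was there remains. Stellate cells can express NOX1 and NOX2, which are switched on by subunit assembly and Rac without any new message. TGF-β could use them within minutes.

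Does the flat Amplex Red result exclude that? It reports peroxide escaping from cells at 24 hours, when induced NOX4 should dominate. An early burst or a local endosomal signal would be missed, and 1.0-fold says nothing about continuing basal production. So the data would support NOX4 being dispensable, while leaving a real possibility that another oxidase is required.

The quick follow-up would be DPI or an antioxidant, but neither would settle it. DPI also inhibits mitochondrial complex I and other flavoenzymes, and 48 hours in low serum could suppress collagen through sickness alone. N-acetylcysteine changes thiol chemistry broadly and can interfere with TGF-β itself. Deleting p22phox is cleaner, because it disables NOX1 through NOX4 together, although it spares NOX5 and the DUOX enzymes.

I will enter both responses as not requiring NOX4, which I am confident about, and leave their oxidase classification open. Next I will repeat the induction in a p22phox knockout pool, checking our transcript data for NOX5 or DUOX expression that would also need removing. If both proteins still rise fourfold, they go in the independent column; if induction falls, they go in the dependent one.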